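Dear student,

A score that also responds to an incidental trait will single out whoever has that trait. Psychologists count choices of the less rewarding option as exploration, but once rewards swap, people who cling to their former favourite score highly too. Habit gets reported as curiosity.

Likewise, brain scans of dopamine transporters flatter small heads. Resizing to a standard template overenlarges the relevant structure, so a fixed-size sample of its brightest parts captures only the core, and binding seems stronger.

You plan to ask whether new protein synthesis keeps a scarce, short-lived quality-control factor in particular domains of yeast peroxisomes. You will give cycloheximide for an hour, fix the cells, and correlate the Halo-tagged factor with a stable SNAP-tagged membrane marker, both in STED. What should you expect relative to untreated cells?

Your treatment also alters an ingredient of the score, and that alone can separate groups. Abundance is your habit or head size. As the factor decays, chance detection will probably take over its profile, so expect any positive correlation to weaken even if the surviving molecules stay put. You would be tempted to call that dispersal.

Dots that establish a protein's whereabouts can still be too few for correlation. Please transfer Halo to the marker, since it labels better than SNAP, and use STED there to draw the outline. Measure the factor confocally as a GFP fusion. Pilot the treated cells first, and report intensity beside r. If even GFP is barely detectable, treat a near-zero coefficient as inconclusive.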